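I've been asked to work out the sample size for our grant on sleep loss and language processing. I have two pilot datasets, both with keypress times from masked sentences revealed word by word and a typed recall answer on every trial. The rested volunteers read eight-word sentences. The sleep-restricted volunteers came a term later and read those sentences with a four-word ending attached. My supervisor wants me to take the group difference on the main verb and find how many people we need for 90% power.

The calculation depends on that difference being caused by sleep, and I can't assume it is. The verbs match, but the sentences grew from eight words to twelve. Longer sentences can make shared words about 25% quicker to read, including words before the addition. Testing recall every time doesn't prevent it.

Suppose sleep loss really slows reading by 10%. Then 1.10 × 0.75 is about 0.83, and I would be powering the grant for an apparent speedup of around 17%. The sign would be wrong and the sample too small.

A length covariate won't help, because length and sleep group coincide completely. Nor can I just correct by 25%, since that figure rests on limited, nonrandomized evidence.

I'll base the calculation on the smallest slowing we care about, say 5%, or log(1.05) on the log scale. I'll simulate from that, using the pilots only for rough participant, item and residual variances. The proposal will randomize sleep condition and give everyone the twelve-word sentences, with the same probes, fillers and number of trials.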